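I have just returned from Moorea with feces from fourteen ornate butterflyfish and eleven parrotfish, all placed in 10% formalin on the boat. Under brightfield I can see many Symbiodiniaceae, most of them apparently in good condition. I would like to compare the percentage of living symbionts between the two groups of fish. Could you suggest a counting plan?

Use trypan blue on the vials you already have. Appearance can hide dead cells, but this dye reportedly still distinguishes them in formalin-fixed Symbiodiniaceae.

Because validation is sparse, begin by fixing healthy and heat-killed symbionts, matching your storage time if possible, and confirm that only the killed ones stain. Then mix two parts 0.4% dye with three parts homogenized, filtered sample and wait five minutes. Golden-brown cells were alive when preserved, and blue cells were already dead. Calculate 100 × brown/(brown + blue) for each fish, and compare groups using fish as replicates.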